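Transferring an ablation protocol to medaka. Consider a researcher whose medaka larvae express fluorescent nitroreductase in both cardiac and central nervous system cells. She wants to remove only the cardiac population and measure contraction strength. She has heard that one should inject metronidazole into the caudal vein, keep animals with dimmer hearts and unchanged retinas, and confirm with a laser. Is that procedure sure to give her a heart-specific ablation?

No. The procedure is established in screened zebrafish larvae with gfap-driven nitroreductase, where injection destroys the cardiac cells without measurably dimming the retina. Even there, sparing is inferred from scant fluorescence data in animals possibly chosen for it, and the fate of the brain and spinal cord is unsettled. In medaka, she should assume that injected drug reaches neural tissue.

An ordinary bath is no safe fallback, because it exposes every expressing tissue, although a weak one might prove as selective as injection. The routes must therefore be compared directly.

She should assign siblings to drug injection, starting at 10 mM and excluding light, to vehicle injection, and to several bath concentrations. An observer unaware of treatment then scores the heart, retina, brain and spinal cord of every larva. Omitting none matters most, since selection alone can create apparent sparing.

Neural loss is to be expected in strong baths. She should adopt the simplest treatment that avoids it at comparable cardiac loss, screening individuals where sparing varies. She should use the laser to confirm the contraction phenotype, or for the whole experiment if both routes damage neural tissue.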